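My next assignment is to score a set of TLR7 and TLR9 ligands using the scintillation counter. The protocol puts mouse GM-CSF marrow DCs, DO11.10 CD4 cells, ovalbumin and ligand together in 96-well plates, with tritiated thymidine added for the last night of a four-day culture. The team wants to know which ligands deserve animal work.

Sorting by raw counts would make me call active ligands duds, because they drive these DCs to release nitric oxide and PGE2, halting DNA synthesis. Removing NO alone would recover little. I'll therefore start parallel wells with solvent, L-NMMA (40 μM), indomethacin (10 μM) and both, dividing counts by the corresponding antigen-only counts.

Even the rescued order could mislead me. I'll also weigh which ligands depress counts least and yield the least nitrite and PGE2 without drugs. That is a weakly established guide, so expansion in mice around day eleven must decide.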